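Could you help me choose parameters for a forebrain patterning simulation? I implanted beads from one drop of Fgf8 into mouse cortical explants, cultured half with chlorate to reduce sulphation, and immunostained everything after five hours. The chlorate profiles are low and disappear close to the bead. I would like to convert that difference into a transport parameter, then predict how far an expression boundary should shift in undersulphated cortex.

First check that the sources stayed equal. Altered tissue can deplete a bead within hours, and your simulation would mistake lost supply for poor transport. In unsaturated images, measure a thin band just inside each bead's edge, subtract blank-bead background and compare groups. Repeat with explants fixed at one and two hours, when treated profiles might even exceed controls. Fit transport only where bead signals match, without assuming steady state. Dividing by final bead brightness ignores earlier output. If you have only a depleted endpoint, it cannot support the boundary prediction.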